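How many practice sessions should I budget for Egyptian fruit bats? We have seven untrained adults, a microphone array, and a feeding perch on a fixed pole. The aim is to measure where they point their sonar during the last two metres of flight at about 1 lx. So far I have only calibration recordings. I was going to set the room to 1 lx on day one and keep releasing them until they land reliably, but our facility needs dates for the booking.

Book two blocks, the first at about 28 lx and the second at 1 lx, and let performance decide when each ends. Although these bats echolocate, beginners may fail to learn a perch's location in light that is adequate once they know it. The likely reason is that sight reaches farther than sonar and gives them a layout to remember. Starting at 1 lx could leave you with few or no qualified animals after around a hundred trials apiece.

For the bright block, put the pole in its final spot and let the bats explore until they find the reward. Place inaccessible fruit elsewhere to control for odour. Next, release them from different positions, with three minutes of rest after landings, until each reaches 80% success two days running.

For the dim block, change only the lamps and require that score again before collecting data. Landings after circling count.

Keep some spare dates. This advice rests on few animals, and bats dimmed immediately after qualifying may adjust more slowly than well-practised ones.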